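Magnetic bead cleanup is meant to recover DNA while leaving unwanted reagents behind. With short single strands, however, binding depends steeply on length. At about 40% isopropanol, most strands under 40 nucleotides are poured away, and the recovered mixture favours longer ones.

Skinning red deer similarly sorts their parasitic worms. One Onchocerca species follows the hide and another mostly remains over the back muscles, so a hide survey can miss the second. In both cases, an inventory partly reflects how it was collected.

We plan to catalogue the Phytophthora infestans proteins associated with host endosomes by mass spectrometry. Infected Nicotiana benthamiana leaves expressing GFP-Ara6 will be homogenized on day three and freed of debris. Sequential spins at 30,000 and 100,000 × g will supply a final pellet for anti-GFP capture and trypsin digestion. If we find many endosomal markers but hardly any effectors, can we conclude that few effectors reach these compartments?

This catalogue also follows a sorting step, and will omit whatever that step preferentially removes. Sedimentation corresponds to strand length, and the slower pellet to the poured-off liquid or uninspected carcass. The effector list would probably be too short. Markers offer no reassurance, because captures from either pellet recover them.

For the few effectors examined in this system, co-purification is strong from the 30,000 × g pellet and weak from the subsequent one, probably because the loaded compartments are large. Unlike lost DNA, this loss cannot be judged by assaying crude fractions, since both contain bait and effector.

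1. Keep the 30,000 × g pellet as the primary fraction.
2. Resuspend both pellets without detergent and capture them separately.
3. Compare eluates from equal tissue, as total effector and effector per captured bait.
4. Before listing candidates, confirm that capture removes endoplasmic reticulum, Golgi and chloroplast markers.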